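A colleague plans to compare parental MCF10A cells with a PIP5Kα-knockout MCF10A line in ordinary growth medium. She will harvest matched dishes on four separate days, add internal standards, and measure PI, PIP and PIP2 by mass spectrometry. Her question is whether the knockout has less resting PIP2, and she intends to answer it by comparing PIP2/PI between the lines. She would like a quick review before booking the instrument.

The ratio suits this experiment. Dividing by PI misleads when a perturbation changes the amount of PI in each cell, since a shrinking denominator can cover up a PIP2 loss and make PIP seem to accumulate. That becomes a concern when PIP5Kα and PIP5Kγ are knocked down together, which lowers measured PI per sample in MCF10A cultures.

Her line lacks only PIP5Kα, and knocking out that one isoform does not lower PI in these cells. PI can therefore do its normal job of correcting for differences in the amount of material harvested. Replacing it with total protein would probably add scatter and make a modest difference harder to see, and her question does not call for an inhibitor experiment.

She should correct each lipid against its standard, glance at the PI values as routine quality control, and calculate PIP2/PI for each dish. She can then compare the lines within each harvest day and report the effect with a confidence interval. A lower ratio will indicate less PIP2, while a flat ratio with a narrow interval will make compensation worth considering. She should book the instrument and proceed as planned.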